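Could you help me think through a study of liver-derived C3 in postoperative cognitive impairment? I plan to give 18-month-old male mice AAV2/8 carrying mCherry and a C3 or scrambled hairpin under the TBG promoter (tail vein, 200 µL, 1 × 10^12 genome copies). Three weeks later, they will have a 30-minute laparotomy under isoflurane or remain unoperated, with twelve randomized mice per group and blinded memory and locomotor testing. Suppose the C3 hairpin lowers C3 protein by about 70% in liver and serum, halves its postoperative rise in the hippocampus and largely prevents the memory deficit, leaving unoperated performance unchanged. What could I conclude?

Let's follow the vector first. AAV8 given intravenously goes mainly to the liver, although some reaches other tissues. Could it silence hippocampal C3 directly? To halve the rise, it would have to enter many C3-producing brain cells and express its hairpin there. Brain entry is poor, TBG strongly favours hepatocytes, and surgery opens the barrier three weeks after dosing, when circulating vector has largely cleared. That explanation is unlikely, and checking mCherry in brain and other organs would confirm the targeting.

Now we follow C3 from hepatocytes into blood and on to the hippocampus. Our measurement could include protein trapped in vessels, protein that entered the tissue and protein made locally. Perfusion limits the first contribution. Lower circulating C3 could also dampen peripheral inflammation and thereby reduce glial C3 production. These possibilities affect the route we claim, but each still starts with liver knockdown, and none explains away the memory benefit.

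With comparable locomotion, we can conclude that liver-derived C3 contributes substantially to postoperative memory impairment and the hippocampal C3 rise in aged male mice. The scrambled and unoperated groups argue against a general vector effect or baseline memory enhancement. We have not yet shown that liver C3 itself must enter the brain, or that the remaining rise is locally produced.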